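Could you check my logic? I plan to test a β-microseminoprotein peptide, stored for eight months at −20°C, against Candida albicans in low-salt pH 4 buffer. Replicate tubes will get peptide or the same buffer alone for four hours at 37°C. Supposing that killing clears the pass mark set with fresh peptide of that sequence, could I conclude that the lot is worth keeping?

You might be asked whether acidity did the killing, but your control spends equally long at the same pH. A subtler issue is that stored material can bring a bound inhibitor into a clean assay and seem weaker than it is. These peptides can lose activity in the freezer, probably by binding trace calcium, which is why a failing lot needs testing with equimolar EDTA against EDTA alone.

For that effect to mislead your decision, though, it must push a good lot below the mark. It cannot lift a bad one above it. Some of your peptide may well be masked, but on your supposition enough is working anyway. Run the comparison as planned, and keep the lot if it passes.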